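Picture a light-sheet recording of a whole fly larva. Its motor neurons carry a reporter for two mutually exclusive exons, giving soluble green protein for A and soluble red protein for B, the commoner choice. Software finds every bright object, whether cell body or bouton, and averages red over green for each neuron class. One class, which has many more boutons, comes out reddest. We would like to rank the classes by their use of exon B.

Ask what went into each average. The class with more boutons contributed more terminal measurements, and terminals can favor the dominant exon more strongly than cell bodies do. Our ranking might simply reflect anatomy. One nucleus and a diffusible protein do not guarantee one ratio.

So sort the objects first, and rank the classes once for somata and once for terminals. Then record animals with the colors reversed. Within each compartment, multiply red over green from the original by green over red from the reversed reporter, and take the square root. Detection efficiency cancels, leaving the molar B:A reporter ratio.

Could boutons just be kinder to red protein? For each animal, divide terminal B/A by somatic B/A and take log2. A color effect changes sign between constructs, while an exon-linked effect keeps it. Stray light and background errors can also survive the reversal, so label sparsely and vary your subtraction.

Test in both directions, because the evidence covers one gene and not every reporter shifts. And remember that these soluble colors cannot tell us where the native isoforms sit.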